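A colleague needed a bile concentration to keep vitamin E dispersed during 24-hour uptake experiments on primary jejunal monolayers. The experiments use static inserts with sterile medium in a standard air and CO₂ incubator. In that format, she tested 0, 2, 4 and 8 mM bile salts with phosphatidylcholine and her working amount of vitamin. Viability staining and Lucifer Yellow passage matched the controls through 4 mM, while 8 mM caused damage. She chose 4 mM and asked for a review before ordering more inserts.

Compare each dose directly with the bile-free wells, and reject any that raises cell death or leakage beyond replicate variation. She has done this, and her choice stands.

For the record, she should express leakage as permeability, calculated as basal volume × basal concentration / (area × time × apical concentration). She should keep the viability stain in later runs, because a dead monolayer can look whole under brightfield.

A bile tolerance series can give the wrong answer when it is used to set the dose for a hypoxic co-culture with live commensals. There, bile and bacteria may be harmful separately and tolerated together, so the decision belongs to wells containing both. Her uptake experiments are sterile and run in air, exactly like her pilot. There are no bacteria to alter the response, and inoculated wells would add nothing to this decision.

She can order the inserts and proceed at 4 mM, which also matches the fasted intestine. Each new donor should get the same tolerance check.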